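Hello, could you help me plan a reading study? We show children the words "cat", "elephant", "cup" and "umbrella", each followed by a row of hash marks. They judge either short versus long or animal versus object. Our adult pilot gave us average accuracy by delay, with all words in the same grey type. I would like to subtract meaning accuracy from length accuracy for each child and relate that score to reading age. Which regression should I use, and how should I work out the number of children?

First make sure the score measures what you intend. The hashes may erase short words more often. A child who answers "short" after seeing nothing then gains on length but not on meaning. If older children learn that trick more readily, you could obtain a correlation at any sample size without a difference in word processing.

1. Pilot present/absent detection in children across your age range, with half the trials blank, jittered masks and delays spanning chance to ceiling.
2. Calculate d′ = z(hit rate) − z(false-alarm rate) per child, word and delay, with bootstrapped intervals. Compare words at intermediate delays.
3. Adjust individual words' contrast, or change the mask, and retest until detection is similar. Use those settings for both tasks.
4. Bound the remaining gain by taking a quarter of the difference between the probabilities of seeing long and short words. It should be small beside your expected effect.
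5. Estimate score variability with the adjusted words, base your power calculation on that, and regress the score on reading age, allowing for chronological age.

Matching is not yet validated, so retain a detection block and inspect errors by word.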